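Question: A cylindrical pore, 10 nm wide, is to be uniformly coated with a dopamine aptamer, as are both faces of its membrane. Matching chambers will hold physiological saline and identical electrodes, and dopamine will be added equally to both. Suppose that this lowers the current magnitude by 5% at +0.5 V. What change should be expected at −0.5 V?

Model answer: Carrying a response over from one polarity to the other can mislead when a stimulus has two effects, only one of which changes sign with direction. In a conical pore, aptamer contraction strengthens rectification and probably also slows ions. These effects add on the low-current branch and roughly cancel on the high-current branch, so such sensors are read on the low one.

That cancellation requires a pore whose two directions differ. This one is a uniformly coated cylinder between identical solutions, both before and after dopamine is added. Reversing the voltage merely produces the mirror image of the same experiment, and there is no rectification for binding to strengthen.

The current magnitude should therefore fall by the same 5% at −0.5 V, and either polarity can be used.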